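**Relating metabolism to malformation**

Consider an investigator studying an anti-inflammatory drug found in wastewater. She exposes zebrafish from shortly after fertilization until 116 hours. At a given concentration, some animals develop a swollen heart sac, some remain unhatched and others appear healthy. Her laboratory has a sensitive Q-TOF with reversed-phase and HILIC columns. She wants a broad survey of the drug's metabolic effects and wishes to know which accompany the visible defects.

Her most important choice is to make one scored larva the replicate. Combining dozens seems safer, but one larva can deliver as many quality-filtered features as ten, possibly because saturation and ion suppression offset extra tissue. Pooling also mixes malformed animals, which can be metabolically distinct, with healthy-looking ones that may resemble controls.

Equal coverage has not held in every laboratory. Begin by comparing one, two and ten larvae per tube, examining precision and needed metabolites as well as filtered counts. Pool only if singles are clearly inadequate, as they may be for younger embryos, weaker instruments or scarce targets.

Select about three concentrations causing 1–20% lethality, taking severe sublethal effects into account. Expose about 16 embryos to each, one per well, with vehicle controls from the same clutch. Score and freeze survivors separately, and analyze 8–12 per condition, covering normal and abnormal forms.

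Freeze-dry each animal, bead-mill it in 500 µL of 80% isopropanol and centrifuge. Start with injections of 20 µL for reversed-phase and 4 µL for HILIC, in both polarities. Combine spare controls into a technical reference at one larva equivalent. Every batch needs about five reference aliquots, blanks and a 50–200% dilution series.

Retain features whose reference median reaches 2.5 times the blank median. Also require a positive dilution slope with R² above 0.64, reference relative standard deviation under 60%, and detection in at least 80% of dilution and biological samples. Fewer than a tenth may survive. Divide intensities by the batch reference median and then by the same-clutch control median.

Finally, label a principal component plot with each phenotype, inspecting later components if malformations dominate the first. Tally rising and falling features by concentration. When fewer rise and ever more fall alongside severe delay, suspect general toxicity and interpret a lower concentration. These associations leave the direction of causation open.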